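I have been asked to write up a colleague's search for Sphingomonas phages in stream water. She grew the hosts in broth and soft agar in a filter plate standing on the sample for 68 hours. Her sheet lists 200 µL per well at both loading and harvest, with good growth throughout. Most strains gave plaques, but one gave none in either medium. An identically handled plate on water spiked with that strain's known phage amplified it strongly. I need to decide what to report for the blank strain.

My first question is whether the wells stayed full. Membrane-bottom wells under a loose lid can shrink despite their contact with the sample, and that lowers broth titres and can wipe out recovery from agar. Had I seen shrinkage, I would have repeated the run with adhesive PCR film pressed onto every rim before trusting a negative.

Her starting and final volumes are the same, however. Whatever cover she used held the liquid in, so this explanation is ruled out and I can read the plates normally.

The remaining checks are routine. The strain grew, so phages had cells to infect. For the spiked plate, I divide well titre by reservoir titre, and a value well above one means that phage entered and multiplied. Her control meets that standard.

I will report that no phage was detected for this strain in this sample under these conditions. That wording allows for phages that were too rare to catch or that plaque poorly. The positive strains can go straight on to plaque purification.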